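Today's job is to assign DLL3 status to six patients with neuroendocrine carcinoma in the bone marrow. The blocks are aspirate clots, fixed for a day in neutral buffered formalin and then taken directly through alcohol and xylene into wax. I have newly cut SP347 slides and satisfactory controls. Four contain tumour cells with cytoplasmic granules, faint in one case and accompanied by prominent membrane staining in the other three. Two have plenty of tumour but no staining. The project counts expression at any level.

I check the processing record first, and it shows that these clots never entered a decalcifier. That settles the concern I would have with marrow trephines left in strong acid for a day or two, where true SP347 signal can fade and negative cells can acquire false membrane staining. Here I have no reason to discount either the faint granules or the membrane staining that accompanies granules in the others. I will score the slides normally and report four positives and two negatives, with nothing held back.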